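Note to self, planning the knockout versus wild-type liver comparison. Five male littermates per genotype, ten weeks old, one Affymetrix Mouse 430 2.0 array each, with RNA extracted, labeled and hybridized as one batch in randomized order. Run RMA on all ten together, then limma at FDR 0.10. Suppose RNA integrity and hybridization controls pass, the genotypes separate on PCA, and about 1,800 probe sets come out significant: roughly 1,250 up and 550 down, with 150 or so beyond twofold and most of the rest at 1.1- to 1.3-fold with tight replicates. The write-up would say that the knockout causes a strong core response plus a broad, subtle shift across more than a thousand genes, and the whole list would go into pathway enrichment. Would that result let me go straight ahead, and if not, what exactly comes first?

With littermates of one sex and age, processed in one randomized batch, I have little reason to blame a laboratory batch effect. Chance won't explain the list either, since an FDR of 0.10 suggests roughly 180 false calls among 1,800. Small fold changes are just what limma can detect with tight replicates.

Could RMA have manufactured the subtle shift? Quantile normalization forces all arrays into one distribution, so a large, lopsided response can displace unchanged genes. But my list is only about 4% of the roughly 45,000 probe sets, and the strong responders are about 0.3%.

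Those fractions reassure me only if regulated genes are the sole source of distortion, and if matching probe distributions also aligns the summarized values. I have tested neither assumption. How much leftover error would it take? Changes of 1.1 to 1.3-fold are just 0.14 to 0.38 log2 units, and limma would detect a consistent offset of that size as readily as real regulation. Neither good RNA nor separation on PCA would tell them apart.

That shows my list is vulnerable, but not that it is wrong. The rest could not be worked out from my plan and rests on limited experimental evidence: RMA output can retain a skew that varies with intensity, especially when regulation is lopsided, and it can account for most of the small significant changes.

So I won't go straight ahead. First I'll plot the genotype difference against mean log2 expression after RMA, and see whether the bulk bends away from zero with my hits following it. If so, I'll iteratively select about 5,000 probe sets with stable ranks across all arrays, correct each array with a lowess curve fitted to that set, and repeat limma. Only a list from data that plot flat will go into enrichment or support a broad shift, though I expect the strong core to survive.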